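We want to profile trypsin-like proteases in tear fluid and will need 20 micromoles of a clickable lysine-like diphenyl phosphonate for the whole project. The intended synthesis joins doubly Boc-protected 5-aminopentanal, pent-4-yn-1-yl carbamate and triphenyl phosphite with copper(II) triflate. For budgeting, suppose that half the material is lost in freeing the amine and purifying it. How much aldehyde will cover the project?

Ordinarily one would simply scale up the double-Boc route, but its condensation returns 5% or less. Successive yields multiply, so:

Aldehyde needed = probe needed ÷ (condensation yield × later recovery).

Double Boc demands at least 20 ÷ (0.05 × 0.5) = 800 micromoles. With 5-azidopentanal, condensing at about 60–70%, the requirement is 20 ÷ (0.6 × 0.5), or roughly 70.

Therefore condense about 70 micromoles of the potentially explosive azide, shielded, undistilled and washed free of azide salts. After a pilot confirms that the alkyne and esters survive, release the amine with polymer-supported triphenylphosphine in THF, followed by water.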